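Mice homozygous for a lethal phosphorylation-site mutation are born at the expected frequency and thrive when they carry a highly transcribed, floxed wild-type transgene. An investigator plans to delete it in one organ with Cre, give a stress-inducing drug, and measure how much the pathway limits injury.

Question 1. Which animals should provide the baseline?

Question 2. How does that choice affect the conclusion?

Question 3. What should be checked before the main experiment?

Answer 1. Use Cre-negative heterozygous littermates carrying the transgene, because they retain an endogenous wild-type allele. Analyze rescued homozygotes separately as possible partial loss-of-function mutants.

Answer 2. Abundant mRNA may add little wild-type protein, which must compete with mutant protein. Rescued mice can therefore thrive at rest yet die under stress, making deletion seem less consequential than it is.

Answer 3. Measure protein in that organ, then pilot homozygotes and heterozygotes, with and without Cre, for the entire planned duration. Compare signaling, injury, and survival, since some transgenes do rescue completely.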